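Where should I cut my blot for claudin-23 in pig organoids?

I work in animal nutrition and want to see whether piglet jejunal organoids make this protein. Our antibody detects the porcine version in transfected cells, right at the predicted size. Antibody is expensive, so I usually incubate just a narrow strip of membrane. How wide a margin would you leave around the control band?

Keep the membrane whole and image roughly 15 to 250 kDa. Some claudin assemblies withstand SDS, so your transfected control cannot locate the native protein. In human colonic cells, claudin-23 can appear around 130 kDa despite its 32 kDa monomer, and your strip would miss that. The precedent is thin and many claudins run as monomers, so leave the position open for pig. Load equally differentiated control and knockout organoids side by side, or use two independent knockdowns, and accept whichever bands fall with depletion.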